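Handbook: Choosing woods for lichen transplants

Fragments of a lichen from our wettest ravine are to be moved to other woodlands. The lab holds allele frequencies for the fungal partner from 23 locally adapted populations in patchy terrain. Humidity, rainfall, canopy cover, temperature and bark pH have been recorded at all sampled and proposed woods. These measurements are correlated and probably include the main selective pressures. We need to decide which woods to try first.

Fit a separate latent factor mixed model for each variable. With so few populations, noise from fitting correlated variables jointly can cost more than double-counting their effects.

1. Standardize variables before fitting, and scale proposed woods identically so that units match.
2. Stack the fitted effects as columns of B, with L SNP rows, because adding single-variable scores would lose the cross terms.
3. Compute dᵀBᵀBd/L from each wood's environmental differences from the ravine, d. Prefer low values, which indicate less mismatch.
4. Refit without each population to expose unstable ranks, since the benefit is unconfirmed outside simulations.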